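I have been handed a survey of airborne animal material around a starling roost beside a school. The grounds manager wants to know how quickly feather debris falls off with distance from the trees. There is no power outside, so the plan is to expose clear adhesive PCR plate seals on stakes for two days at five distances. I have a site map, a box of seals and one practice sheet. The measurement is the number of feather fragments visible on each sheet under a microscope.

Plate seals and airborne bird material make me pause. If I were identifying vertebrates by metabarcoding, I would avoid these collectors, because their extracts tend to give multiple off-target PCR bands that resist troubleshooting. For that job I would start with dry cotton gauze and DNeasy Blood & Tissue.

But what actually happens to these sheets? I put them under a microscope and count. Nothing gets lysed or amplified, so that failure has no way to arise. I need a flat, transparent surface that keeps fragments where they land, and the seals provide one. Gauze would only hide the fragments among its threads. I will keep the plan.

1. I will examine the practice sheet to confirm that I can distinguish feather barbules from plant and clothing fibres, using a shed feather for reference. Then I will write down a counting rule.
2. I will mark an equal counting area on the back of every seal.
3. I will set stakes at the five distances along several lines leading away from the roost, fixing the seals adhesive side up at one height.
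4. I will peel off the backings during a dry spell and record the times and wind direction. One extra seal per line will be opened and boxed immediately as a handling blank.
5. After two days, I will put each sheet in its own covered dish, with nothing touching its face.
6. I will have the dishes coded so that I count without knowing the distance, and I will inspect the blanks the same way.
7. I will divide each count by area and exposure time, then plot that rate against distance for each line.

The manager will get a curve of feather deposition for those two days, with the spread among lines showing how much direction matters.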